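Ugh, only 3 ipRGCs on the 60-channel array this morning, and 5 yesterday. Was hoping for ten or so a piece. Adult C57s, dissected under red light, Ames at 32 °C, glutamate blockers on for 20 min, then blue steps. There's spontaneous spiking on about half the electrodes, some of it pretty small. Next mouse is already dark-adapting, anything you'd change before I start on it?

I'd work on tissue contact first. Spikes on only half the electrodes, some of them small, suggest you're missing cells, most likely because of leftover vitreous. Peel it off thoroughly with fine forceps, cut a piece that lies flat, and mount it ganglion side down. Wick away the fluid underneath, add the harp or weighted membrane, and refill straight away. If the vitreous clings, a few minutes in dilute collagenase and hyaluronidase, followed by a good rinse, can help.

Give it 30 minutes in darkness with well-carbogenated Ames at about 4 to 6 ml/min, then check before adding blockers. I'd want clear spikes on roughly three quarters of the covered electrodes. Silent patches suggest poor contact, so reseat it or try another piece. Activity fading everywhere points more to oxygenation or handling damage. Keep the spare pieces oxygenated in the dark.

If contact is good and the count stays low, check the light. Use 20 to 30 s steps at around 10^14 photons/cm²/s, about five minutes apart, and include the firing after light offset so you catch the slow cells. Keep any earlier test flashes dim.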